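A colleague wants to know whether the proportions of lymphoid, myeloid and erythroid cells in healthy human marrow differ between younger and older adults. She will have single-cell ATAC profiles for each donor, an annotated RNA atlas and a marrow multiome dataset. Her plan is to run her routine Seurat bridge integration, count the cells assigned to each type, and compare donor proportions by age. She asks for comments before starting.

Most people would start from peaks, but these proportions depend on correct labels. In healthy human marrow, peaks misassign broad types more often than gene activity does, whether with Seurat or partial least squares. She should pool fragments by gene, conventionally over the body plus 2 kb upstream, defining and normalizing features identically in bridge and query. She should then build the bridge's ATAC reduction from that matrix, project the query and transfer labels. For standalone ATAC libraries the gain is unsettled, so lineage markers deserve inspection. I recommend keeping the bridge and switching to gene activity before counting.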